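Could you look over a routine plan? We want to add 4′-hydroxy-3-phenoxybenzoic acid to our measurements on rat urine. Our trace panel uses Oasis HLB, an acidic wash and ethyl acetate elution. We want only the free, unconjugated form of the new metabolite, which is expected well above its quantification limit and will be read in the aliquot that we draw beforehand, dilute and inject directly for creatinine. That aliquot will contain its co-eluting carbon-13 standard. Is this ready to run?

People would first ask about urine suppressing the signal, but your labelled standard corrects for that.

I did pause at a new analyte joining an established workflow. Preparations that keep one fraction can throw the target out with another. In infected leaf extracts, for example, discarding the medium-speed pellet loses most of the pathogen protein recoverable with host vesicles. Your cartridge procedure would likewise lose around nine tenths of this phenolic acid, perhaps through overly tight binding. Bond Elut Plexa recovers it but can lose polar neutrals, which is why additions to an extracted panel call for a sorbent comparison.

For that to matter, though, the measured material has to pass through the sorbent. Yours is drawn off first and merely diluted, so nothing is separated from it. Go ahead with the plan as written.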